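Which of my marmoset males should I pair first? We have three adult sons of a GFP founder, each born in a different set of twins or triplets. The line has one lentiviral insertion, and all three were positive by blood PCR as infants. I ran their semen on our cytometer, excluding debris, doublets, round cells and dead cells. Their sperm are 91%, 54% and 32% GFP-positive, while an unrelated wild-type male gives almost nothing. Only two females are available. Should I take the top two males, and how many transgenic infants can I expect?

Best answer: You do not yet know that any of them is a carrier. Marmoset littermates swap blood stem cells in the womb, so a positive blood PCR may be detecting a sibling's cells. Sperm fluorescence cannot settle it either. A non-carrier with a transgenic littermate can have roughly a third of his sperm pass a careful gate, with no detectable transgene in his sperm DNA. Evidence for this is very thin, so there is no safe cutoff, and you need to check each male's DNA.

1. Mark every male with a transgenic or untested littermate as unconfirmed.
2. Grow fibroblasts from his skin, freeze and thaw them, and reculture for at least five days to deplete blood-derived cells. Run transgene PCR with a host-gene control. Untreated skin has the same problem as blood.
3. Process skin from a female with a male littermate in parallel. Her treated culture should lack the Y-linked gene SRY, showing that her brother's cells were removed.
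4. Run PCR on each male's sperm DNA beside known positive and negative samples. Pair males that are positive in both sperm and fibroblasts. Expect no transmission from a double negative, however bright he looks. Repeat weak or conflicting results on purified sperm, since semen can contain immune cells.
5. Now calculate the yield. With n inherited, unlinked, hemizygous insertions, the fraction of offspring receiving at least one is 1 − 0.5^n. For your line, that is half. A mosaic founder would need test breeding instead.
6. Check that forecast by genotyping the infants through the same fibroblast procedure.
7. Measure expression in the tissue you plan to study, because an inherited transgene can be silent.

If your 91% and 54% males both prove to be carriers, expect the same transmission from each. Developing sperm share protein through cytoplasmic bridges, so those scores mostly describe how far a single peak has moved across your gate.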